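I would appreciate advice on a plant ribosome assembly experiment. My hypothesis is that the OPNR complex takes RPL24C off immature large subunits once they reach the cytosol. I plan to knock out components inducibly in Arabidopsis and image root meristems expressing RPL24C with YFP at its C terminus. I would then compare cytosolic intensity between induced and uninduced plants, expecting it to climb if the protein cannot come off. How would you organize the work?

The detail that catches my eye is the C-terminal RPL24C fusion in root meristems. Its cytosolic signal is already about equal to its nucleolar signal in normal plants, and it goes down three days after induced knockout of OPNR, CDC48D or CIP111. Native RPL24C, by contrast, goes up in cytosolic 60S fractions from OAP1 or CDC48D knockout callus. Waiting for fluorescence to climb would lead you to overlook retention.

The most useful change is therefore the reporter.

1. Bring YFP-NOG1-1 into your knockout lines. It is ordinarily nuclear and appears more strongly in the cytosol when the complex is lost. BUD20-YFP is a working alternative, though its pattern is different.
2. Apply 5 µM β-estradiol when seedlings are five days old, and mock-treat siblings of the same age.
3. After three days, image several roots from each group under identical settings.
4. Verify the knockout, for instance by disappearance of an mScarlet tag on the target.
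5. Subtract background and ask whether cytosolic intensity has risen beyond the variation among control roots.
6. To examine RPL24C itself, extract callus without detergent six days after induction and resolve it on 15% to 60% sucrose.
7. Run mass spectrometry on the 60S fractions and normalize to total signal. Expect RPL24C, NOG1-1 and BUD20 to exceed wild-type levels.

The imaging is indirect, relying on an order of departure inferred from yeast, and the gradients show co-sedimentation rather than release.

As for why your fusion fails, there are two plausible accounts. The bright baseline could hide the retained pool. Alternatively, the tag could interfere with recycling, since it sits on the tail that the complex is predicted to hold. Neither is established, and the reason for the decline remains open. Comparing induced and mock roots will not separate them. You need not resolve this to proceed, so start the YFP-NOG1-1 crosses and the callus cultures now.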